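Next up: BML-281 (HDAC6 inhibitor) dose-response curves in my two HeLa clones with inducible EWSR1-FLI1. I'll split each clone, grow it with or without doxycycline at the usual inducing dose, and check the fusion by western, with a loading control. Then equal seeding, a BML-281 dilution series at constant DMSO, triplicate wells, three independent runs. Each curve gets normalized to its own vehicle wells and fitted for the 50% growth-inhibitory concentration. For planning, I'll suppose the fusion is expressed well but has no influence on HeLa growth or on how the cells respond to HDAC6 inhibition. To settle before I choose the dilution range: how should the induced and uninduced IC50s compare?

The induced and uninduced IC50s should be about the same within each clone, with overlapping curves and a ratio near 1, allowing for run-to-run scatter. If the fusion affects neither growth nor drug response, a strong band on the western gives no reason for a shift.

Doxycycline is the other difference between the arms, so could it move the curve by itself? Usual inducing doses, roughly 0.1 to 1 µg/mL, are well below those that are overtly toxic to HeLa cells. Mild mitochondrial effects are possible, but a small growth change divides out when each curve is normalized to its own vehicle wells. An IC50 shift would need doxycycline to change BML-281 sensitivity specifically, and there is little reason to expect that at this dose.

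The two clones may differ somewhat from each other, so the comparison should be paired within each clone and run. One dilution range will serve all four conditions. I'll start with half-log steps from roughly 10 nM to 30 µM, then tighten the spacing around the shared midpoint.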